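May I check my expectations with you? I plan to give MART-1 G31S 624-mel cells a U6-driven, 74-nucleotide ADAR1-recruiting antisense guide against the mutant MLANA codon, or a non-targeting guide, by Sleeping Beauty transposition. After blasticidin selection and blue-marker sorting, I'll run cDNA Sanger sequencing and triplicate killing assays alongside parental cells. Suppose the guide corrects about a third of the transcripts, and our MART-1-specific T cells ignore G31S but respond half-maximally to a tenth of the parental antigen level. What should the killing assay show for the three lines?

Let's work from codon to killing. ADAR converts A to inosine, which is read as G, so an AGC or AGU serine codon becomes a glycine codon. Corrected transcripts then make the original epitope. If total expression is unchanged, we have about a third of the parental antigen level, or roughly three times what our T cells need for a half-maximal response.

We can sketch a simple saturating curve, with response equal to antigen divided by antigen plus 0.1. Parental cells give 0.91 and corrected cells give 0.77, which is roughly 85% of the parental response. A steeper curve would bring them closer still.

We should ask whether continuous guide expression also changes the amount of antigen. The duplex might lower MLANA RNA or translation, or provoke interferon signalling that alters ADAR1 and HLA levels. However, we would need about a further 70% loss of antigen just to fall to half-maximal killing. Guides of this kind generally edit with little knockdown, and a short, imperfect duplex is a weak trigger for the sensors of long double-stranded RNA. Any ADAR1 induction is already reflected in our one-third figure, and extra HLA cannot display a wild-type epitope that was never made.

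We might also wonder whether that third is concentrated in a few cells, leaving the rest invisible. Transposon expression does vary, but selection and sorting remove most nonexpressers, and each cell needs only modest editing. A small resistant tail is more plausible than a resistant majority.

So we expect strong killing of parental cells, background killing of G31S cells with the non-targeting guide, and substantial rescue with the targeting guide. Rescue should approach the parental level, at roughly 80 to 90% of it, with any gap clearest at low effector-to-target ratios.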